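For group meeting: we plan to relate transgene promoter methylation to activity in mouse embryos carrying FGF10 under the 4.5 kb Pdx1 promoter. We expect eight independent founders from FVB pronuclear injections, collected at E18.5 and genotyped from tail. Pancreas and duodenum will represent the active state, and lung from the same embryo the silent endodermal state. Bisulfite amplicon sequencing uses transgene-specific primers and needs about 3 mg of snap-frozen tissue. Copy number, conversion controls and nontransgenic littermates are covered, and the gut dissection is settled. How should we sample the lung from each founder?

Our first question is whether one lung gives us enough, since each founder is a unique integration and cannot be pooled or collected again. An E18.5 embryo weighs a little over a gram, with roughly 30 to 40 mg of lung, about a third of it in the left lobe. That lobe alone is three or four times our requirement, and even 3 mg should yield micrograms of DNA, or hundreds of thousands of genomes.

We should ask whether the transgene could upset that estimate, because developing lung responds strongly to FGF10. Little should diffuse there from the gut, but could the lung make its own? It is a foregut relative of the pancreas, and a signal that maintains progenitors might turn brief, faint promoter activity into a lasting source. That would threaten its silence as well as its size.

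Reasoning only raises the possibility. The rest comes from a small amount of experimental evidence: Pdx1-driven FGF10 tends to be expressed in lung and to malform it in about half of founders, apparently by preserving early cells that would normally switch Pdx1 off. Sometimes a single lobe is abnormal, so one piece cannot speak for the others.

We will treat lung as an expected expression site and freeze every lobe separately, recording its appearance. Each will give us both DNA and RNA for transgene-specific RT-PCR. Only normal lobes without transcript will count as silent, and a founder with none will contribute no silent lung sample.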